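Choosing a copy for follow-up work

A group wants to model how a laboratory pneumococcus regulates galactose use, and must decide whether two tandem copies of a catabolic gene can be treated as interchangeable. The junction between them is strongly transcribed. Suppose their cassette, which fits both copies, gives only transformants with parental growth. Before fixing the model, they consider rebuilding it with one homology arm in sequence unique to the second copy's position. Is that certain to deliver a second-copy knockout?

The usual approach treats many unchanged transformants as evidence of interchangeable copies, but those clones may all lack the same one. At pneumococcal patA, recovery can be confined to first-copy insertions while the second copy sustains the phenotype. If that happened here, the model would rest on a copy nobody had tested.

No, the rebuilt cassette is not certain to work. It is a reasonable first attempt, but the skew is unexplained. Recombination may favor one copy, or the other insertion may prevent colony formation, in which case a new arm will not help.

First examine about a dozen clones from independent transformations by copy-specific and junction PCR, alongside the parent. Exclude double insertions and lost junctions. If both knockouts exist, compare them and skip the rebuild.

If the second is missing, try the anchored arm and map again. Should that fail, compare GFP reporters carrying no promoter, the native promoter, and the junction plus promoter, checking growth as well. A stronger junction signal implicates the second copy without proving necessity. Keep the copies separate in the model unless mapped knockouts justify merging them.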